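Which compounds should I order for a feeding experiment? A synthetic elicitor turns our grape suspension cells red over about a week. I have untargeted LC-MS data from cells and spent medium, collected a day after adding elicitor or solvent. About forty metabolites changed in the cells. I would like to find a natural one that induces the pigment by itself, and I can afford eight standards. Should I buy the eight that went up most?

Best answer: Choose by specificity, because large responses may have nothing to do with pigment. First run a small follow-up including a related compound that reaches its target but leaves cells pale. Prioritize metabolites changed only by your elicitor, whether up or down. Something that drops inside may be getting exported and could still work when fed back. Integrate every candidate in the raw medium files without an intensity cutoff, promoting those that rise and keeping those you cannot detect. Evidence for this strategy is thin, so confirm with dose and viability tests.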